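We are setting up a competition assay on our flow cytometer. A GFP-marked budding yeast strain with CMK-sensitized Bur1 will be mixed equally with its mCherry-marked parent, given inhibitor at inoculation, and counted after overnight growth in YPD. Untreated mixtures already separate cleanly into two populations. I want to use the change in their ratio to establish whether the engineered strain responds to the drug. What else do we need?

You need an independent test on solid medium. Your ratio sums a whole night's growth, yet Bur1 activity in liquid starts returning after roughly one generation. A small shift could therefore hide a working allele. CMK in agar can suppress the same cells for days.

1. Grow the strains separately and equalize their densities.
2. Spot threefold dilutions, out to well-spaced colonies, onto YPD containing 10 µM CMK and onto YPD containing 0.1% DMSO.
3. Allow two to three days at 30°C, then assess each strain against its own DMSO growth. Look for a severe loss in the sensitized strain and none in the parent.
4. In unmixed log-phase cultures, immunoblot Rpb1 linker phosphorylation before adding 20 µM CMK, at 15 minutes and through 90 minutes.

If you still want cytometry, try a shorter competition with drug replenished every 20–30 minutes, verifying that schedule by blot. A very dilute inoculum might also help, though this is uncertain. Reports from other labs vary, so check the plates against your liquid format.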